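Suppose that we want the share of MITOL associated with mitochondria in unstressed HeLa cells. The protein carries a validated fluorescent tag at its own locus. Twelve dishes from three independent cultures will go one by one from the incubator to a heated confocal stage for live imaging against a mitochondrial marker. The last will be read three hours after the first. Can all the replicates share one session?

Some samples here wait much longer than others. A queue matters when preparation leaves reactive components together, free of their normal controls, so that late samples drift from their starting state. Mouse blood awaiting the centrifuge on ice, for example, can lose most of its plasma arginine, probably to an enzyme in the tube.

MITOL has a comparable weakness. Despite its four transmembrane segments, it can leave mitochondria during fractionation, probably because the extracting enzyme p97 works on after lysis. That is the reason for putting the inhibitor NMS-873 in lysis buffer.

Such release requires broken cells, however, and these remain alive and whole throughout. A dish waiting in the incubator is simply still in culture.

Book one session and add no inhibitor. Use identical acquisition settings, average the dishes within each culture, and report three biological replicates.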